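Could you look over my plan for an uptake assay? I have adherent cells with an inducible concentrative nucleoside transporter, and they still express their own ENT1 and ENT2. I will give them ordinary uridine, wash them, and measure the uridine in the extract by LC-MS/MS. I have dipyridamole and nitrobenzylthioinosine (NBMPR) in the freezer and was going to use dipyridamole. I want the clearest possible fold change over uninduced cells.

Start with 50 nM NBMPR, and let measured ratios settle the choice. Dipyridamole blocks both equilibrative transporters, which sounds cleaner, but with unlabelled uridine it can raise the control proportionally more than the induced signal. You could lose about half your fold change. The mass spectrometer also counts the cells' own uridine, and blocking its exit may trap it, although that explanation is untested.

1. Equilibrate induced and uninduced cells in sodium-containing uptake buffer for at least 20 minutes at 37 °C.
2. Give 10 µM uridine for 10 minutes with no inhibitor, 50 nM NBMPR or 5 µM dipyridamole. Include substrate-free blanks for each condition.
3. Wash four times with ice-cold buffer, lyse in methanol, and normalise to protein from parallel dishes.
4. Divide the induced rate by the uninduced rate, and keep the condition with the highest ratio.

A blank that rises with inhibitor suggests retained endogenous uridine. Avoid subtracting blanks for the ratio, because the small remaining denominator is unstable. Repeat the comparison for any new substrate, since dipyridamole can be the best choice for gemcitabine.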